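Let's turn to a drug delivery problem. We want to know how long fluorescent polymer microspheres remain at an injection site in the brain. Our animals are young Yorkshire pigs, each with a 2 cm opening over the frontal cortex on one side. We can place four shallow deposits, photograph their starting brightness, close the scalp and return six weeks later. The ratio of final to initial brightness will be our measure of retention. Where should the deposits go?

Most people would put one in each quadrant, which assumes that the hole will frame the same tissue six weeks later. But a young pig's skull thickens and reshapes while its brain changes much less and tilts relative to the bone. In Yucatan minipigs, the result is that lateral cortex disappears under the rim while medial cortex remains in view. Here, you could mistake a buried deposit for complete clearance.

So put your deposits in the half nearest the midline, and get your spacing from front to back. Avoid the sagittal sinus and its veins, and make sure the objective will fit. Photograph the vessels, because they travel with the cortex. When you return, match that pattern and start medially. If a deposit is missing, follow its vessels to the edge, extend the opening laterally, resecure any protective disk, and image before you write down zero.

Remember that this pattern is known only qualitatively, and our Yorkshires may differ. Measure from each deposit to the rim at both operations to check the direction and size of the shift.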